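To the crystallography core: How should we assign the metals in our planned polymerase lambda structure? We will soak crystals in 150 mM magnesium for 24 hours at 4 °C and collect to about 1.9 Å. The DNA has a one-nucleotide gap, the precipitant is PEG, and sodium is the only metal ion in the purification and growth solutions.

Whenever a soak is meant to fill a site, we ask what was there beforehand, since an earlier resident may stay. In lambda grown in concentrated calcium, catalytic site A can remain roughly three-quarters calcium even when site B has exchanged and product has formed. That requires exposure to calcium, however, and your crystals will have met only sodium and magnesium.

Assign the sites in the ordinary way, with no calcium component. Refine under loose restraints and read the geometry: metal-oxygen distances near 2.1 Å indicate magnesium, while 2.3-2.5 Å indicates sodium here. Build whichever fits, with a B-factor close to those of its coordinating atoms.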